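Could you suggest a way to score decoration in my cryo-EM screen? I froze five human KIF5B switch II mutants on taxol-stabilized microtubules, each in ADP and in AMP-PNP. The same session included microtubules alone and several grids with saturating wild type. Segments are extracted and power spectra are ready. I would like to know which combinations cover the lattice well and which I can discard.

Your spectra record how regularly the heads sit as well as how many are present. A full coat with 15 Å of root-mean-square axial wobble can give the same 80 Å intensity as a rigid half coat. Your mutations could alter either property, so base the decision on real-space density.

Align and sum segments without favoring those that look decorated. Average along the axis and scale to the tubulin wall, comparing like protofilament numbers and defocus. Integrate a generous band outside the wall to obtain M, since peak height would penalize smeared heads. Then compute C = (M − M_bare)/(M_saturated − M_bare).

Set your cutoff from the scatter among saturated grids, and bootstrap over micrographs for uncertainty. Neither score nor cutoff is established, so confirm that your controls separate cleanly.

Now return to the spectra. High density with a weak line means disordered decoration, which passes your screen but may reconstruct poorly. Consider discarding only samples whose density is also low. Settle conflicts by co-sedimentation in the matching nucleotide and buffer, including a tube without microtubules.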